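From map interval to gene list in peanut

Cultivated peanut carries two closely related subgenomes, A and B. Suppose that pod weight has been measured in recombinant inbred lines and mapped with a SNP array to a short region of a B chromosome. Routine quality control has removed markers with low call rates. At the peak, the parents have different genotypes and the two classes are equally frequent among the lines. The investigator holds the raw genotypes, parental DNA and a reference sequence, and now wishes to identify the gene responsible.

Begin by establishing which copies each parent possesses. Comparing B alleles immediately assumes that both have one, yet an allopolyploid can replace a segment with a duplicate from its other subgenome. A probe may read that homoeologue as an allele and map the trait accurately, while quality control discards the probes that reveal the loss. This probe behaviour is inferred, and its frequency is unknown. The first two steps below are the essential checks.

1. Arrange all markers, including rejected ones, in physical order. Seek a run that fails in one parent and the same half of the lines, even if a few markers within it work. Compare pod weight between lines with and without the block.

2. Amplify both parents with primers that match A and B and flank diagnostic bases. Sanger sequence the products. Superimposed peaks indicate both copies, whereas A bases alone suggest loss of B. A failed B-specific reaction could merely reflect a primer mismatch.

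3. Align long reads, at about tenfold coverage, to a contiguous assembly, preferably from the intact parent. Exclude secondary alignments and calculate relative depth as regional depth divided by the chromosome mean. Values near zero for B and two for A indicate replacement. Zero and one indicate simple deletion.

4. For a replacement, collect border reads that pass from one subgenome to the other. Break them into 15-mers, remove those common to both subgenomes and locate each switch from the remainder. Verify both junctions by PCR and sequencing, then validate a junction assay on known heterozygotes for routine genotyping.

5. Catalogue all lost, duplicated and interrupted genes, searching the sequence for unannotated homoeologues. Examine each copy's sequence and expression separately, since the total transcript level can rise despite a loss. Assigning causation requires functional tests.

Where neighbouring markers call normally and both copies have normal depth, compare alleles conventionally. Isolated failures usually reflect poor DNA or probe mismatches.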